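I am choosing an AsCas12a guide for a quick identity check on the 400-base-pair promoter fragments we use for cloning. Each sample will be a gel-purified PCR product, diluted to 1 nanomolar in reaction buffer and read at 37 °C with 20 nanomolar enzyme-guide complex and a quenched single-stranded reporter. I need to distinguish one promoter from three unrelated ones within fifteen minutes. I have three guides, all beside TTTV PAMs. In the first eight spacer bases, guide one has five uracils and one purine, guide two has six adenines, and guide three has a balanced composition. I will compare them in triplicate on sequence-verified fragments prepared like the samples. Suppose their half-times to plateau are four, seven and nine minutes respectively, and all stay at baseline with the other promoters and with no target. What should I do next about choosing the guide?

The base compositions would matter most if you had to choose without testing. The first bases beside the PAM help nucleate pairing with the target, and a uracil-rich RNA forms a relatively weak hybrid with DNA, which could slow recognition. But your half-times already include binding, strand opening and reporter cleavage. Whatever those five uracils cost guide one, it still finishes first. A run of uracils can also terminate transcription from a U6 promoter in cells, but you are adding an assembled complex to a tube.

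Could the comparison flatter a guide that would then fail on real samples? That can happen with short synthetic targets or preparations containing single-stranded DNA, which activates Cas12a without a PAM. Your test fragments are full length and prepared like the samples, so the guides have faced the material they will meet in use. Gel purification also removes leftover primers. Nor is the speed likely to reflect a contaminating nuclease in the guide stock, because that would cut the reporter in the no-target wells too. The three unrelated promoters stay at baseline, which is exactly the discrimination you need. You have not shown that a point mutation would be detected, but an identity check does not require that.

That leaves the margin at fifteen minutes. If the curves approach their plateaus roughly exponentially, half-times of four, seven and nine minutes give about 93, 77 and 69 percent of full signal. The true shapes may differ, but all three should be readable, and guide one leaves the most room for a sample that is slightly overdiluted. Its lead might partly reflect better loading of that RNA preparation, although that would not make it any less useful. Provided the triplicates agree, redesigning would cost time without improving the answer.

Take guide one and start checking samples under these conditions, with a verified positive and a no-target well in each run. I am confident it will separate these four promoters within your time limit.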